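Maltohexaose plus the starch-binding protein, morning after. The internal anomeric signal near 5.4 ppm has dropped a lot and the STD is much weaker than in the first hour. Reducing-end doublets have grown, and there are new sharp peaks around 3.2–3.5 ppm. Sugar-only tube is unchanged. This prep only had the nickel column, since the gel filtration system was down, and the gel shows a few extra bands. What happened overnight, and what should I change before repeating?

Your maltohexaose was almost certainly hydrolyzed, probably by an amylase or glucosidase carried through the nickel column. Lost internal linkages, more reducing ends and new glucose-like peaks all fit, and shorter fragments generally bind more weakly. The stable sugar-only tube points to the prep.

Add gel filtration, or ion exchange while that system is down. Before committing NMR time, incubate the fractions with maltohexaose overnight and check by TLC or 1D NMR. If activity follows your protein through purification, consider whether it is itself catalytic.

Use fresh sugar, add it just before acquisition, work at about 10 °C, and bracket short STD runs with 1D spectra. If cleavage persists, try beta-cyclodextrin, which resists many amylases. Keep the first-hour data only if its reference spectrum shows intact sugar.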